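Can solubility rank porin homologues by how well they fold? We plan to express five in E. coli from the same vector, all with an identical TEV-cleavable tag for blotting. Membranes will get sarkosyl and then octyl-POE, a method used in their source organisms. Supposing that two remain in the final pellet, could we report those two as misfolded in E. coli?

Uneven antibody recognition would ordinarily be a concern, but the shared tag deals with it. The catch is that you are ranking samples after a treatment to which they may respond differently. Identical handling can then sort them by tolerance of that handling, whatever property you meant to measure.

Your two apparent failures might be well folded but poorly extractable after sarkosyl, so you would be rejecting good candidates. Many porins tolerate it, but at least one becomes insoluble when made in E. coli, although the two-step method works in its own organism. The cause is unknown, so you cannot predict which will.

Before reporting misfolding, extract total membranes with and without sarkosyl, including 1% SB3-14 and 5% Elugent among the detergents. Blot equivalent amounts of every supernatant, wash and pellet. Purify whatever dissolves, and assess folding by gel filtration and unheated versus boiled samples. If you remove the tags first, check cleavage in each detergent, since SB3-14 can shut TEV down.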